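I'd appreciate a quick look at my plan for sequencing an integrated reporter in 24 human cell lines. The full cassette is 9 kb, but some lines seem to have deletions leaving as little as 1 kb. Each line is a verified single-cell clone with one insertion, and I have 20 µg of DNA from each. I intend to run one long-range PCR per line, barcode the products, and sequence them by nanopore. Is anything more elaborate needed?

Your plan is fine. Extra care is warranted when a tube holds only tens to hundreds of templates of different lengths, all needing heavy amplification together. In that setting, four ten-cycle rounds with bead cleanups and fresh mix can provide enough DNA while keeping the long products.

Your lines are clones with one insertion apiece. Each tube therefore contains a single target length, and 100 ng supplies roughly 15,000 copies of it. There is no mixture to preserve and no shortage of template.

Amplify about 100 ng per line for around 30 cycles with a long-range polymerase, setting the extension time for the full 9 kb. Include untransfected parental DNA and a water control. Confirm one band per line, purify, and barcode. Pool equal molar amounts, using fmol ≈ 1,515 × ng / length in bp, since equal masses would oversupply the short amplicons. Keep the read filter low enough for your smallest product and build one consensus per line. If a line gives no band, check whether its deletion removed a primer site.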